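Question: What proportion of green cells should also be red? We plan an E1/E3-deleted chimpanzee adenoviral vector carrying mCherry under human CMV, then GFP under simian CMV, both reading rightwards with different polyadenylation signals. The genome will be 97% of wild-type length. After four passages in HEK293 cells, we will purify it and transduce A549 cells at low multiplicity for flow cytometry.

Best answer: People usually ask whether two cassettes will package, but at 97% you have room to spare. I would look instead at the related sequences on either side of your first gene. When a replicating genome carries two such sequences facing the same way, they can recombine and drop the DNA between them. Any growth advantage then enriches the shorter form.

For you, that leaves one hybrid promoter driving GFP, and no mCherry. Red cells may well be a small minority of the green ones, although the titre looks healthy, and you could easily blame weak red fluorescence. The evidence is too thin to give you a percentage.

Human and simian CMV share only about 61% identity, yet the gene between them can almost vanish within three passages, probably because short conserved stretches are enough. Replace simian CMV with an unrelated promoter such as human EF1α, even if GFP gets dimmer, and keep the different polyadenylation signals. Then digest DNA from the purified fourth-passage vector beside the parental plasmid, with enzymes that release mCherry on its own fragment. Before booking the cytometer, check that this band holds its strength against the backbone bands and that no new ones appear.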